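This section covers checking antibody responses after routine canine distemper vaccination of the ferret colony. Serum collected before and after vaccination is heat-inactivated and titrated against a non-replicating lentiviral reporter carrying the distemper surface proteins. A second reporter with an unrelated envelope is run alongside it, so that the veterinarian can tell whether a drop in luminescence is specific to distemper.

1. Start with RdPro, a modified RD114 envelope, on the second reporter. Ferret serum can nonspecifically neutralize the customary VSV-G, even after heating and receptor-destroying enzyme, making good samples look faulty. Either envelope suits mice.
2. Titrate several pre- and post-vaccination sera against both envelopes first, including the strongest concentration, because the supporting evidence is limited.
3. Compute 100 × (serum signal − background) / (no-serum signal − background) for each, to expose any inhibition.
4. Adopt an envelope only if it holds near 100%, within no-serum scatter and without a dose trend, since specificity calls depend on that.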